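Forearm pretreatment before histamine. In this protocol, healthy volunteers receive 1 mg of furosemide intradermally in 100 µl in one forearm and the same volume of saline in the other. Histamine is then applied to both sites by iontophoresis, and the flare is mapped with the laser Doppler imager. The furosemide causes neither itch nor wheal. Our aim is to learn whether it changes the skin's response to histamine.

1. Image both injections without histamine first, because flare can occur without itch or wheal. Expect about 3 cm² from saline and roughly double from furosemide.
2. Scan beforehand, then every minute for ten minutes. Measure the contiguous area above each site's baseline mean plus two standard deviations, since resting perfusion varies.
3. Subtract the drug-minus-saline difference without histamine from that with histamine, or background may pass for sensitisation. Interpret cautiously, as overlapping flares need not add.
4. Confirm these sizes locally, because evidence is limited and laboratories disagree.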